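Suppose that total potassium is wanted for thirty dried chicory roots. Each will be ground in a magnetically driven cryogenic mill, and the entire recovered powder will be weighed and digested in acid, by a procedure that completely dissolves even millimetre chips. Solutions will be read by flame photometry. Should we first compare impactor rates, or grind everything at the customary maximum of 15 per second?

The second option uses an extreme setting without trying a moderate one, and processes driven past their optimum return less. In this kind of mill, dried root can emerge twice as coarse at 15 per second as at 10, and longer grinding does not repair the loss.

That may well happen to the chicory. To bias an analysis, however, coarse particles must either withhold some of the element or make a subsample unrepresentative. Here all the powder is taken, and the digestion dissolves pieces far larger than those at issue. The same potassium reaches the solution either way.

A rate comparison would therefore add nothing. Grind all thirty roots at 15 per second, weigh and digest each powder, and report potassium per gram of dry root.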